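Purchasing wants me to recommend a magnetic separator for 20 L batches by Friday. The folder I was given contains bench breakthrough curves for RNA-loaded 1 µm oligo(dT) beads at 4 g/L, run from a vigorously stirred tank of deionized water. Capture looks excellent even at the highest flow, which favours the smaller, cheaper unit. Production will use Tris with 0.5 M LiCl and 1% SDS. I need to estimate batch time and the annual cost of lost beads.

Both estimates depend on what the bench magnet was actually catching. At this concentration, loaded beads in water can become clusters of around 6 µm within minutes, despite the stirring. In the production buffer they should remain close to 1.1 µm, even though salt screening alone would suggest more clumping. Single beads are harder to capture, so these curves could make an undersized unit look adequate. Clustering also lowers turbidity at a given mass, which can distort the apparent losses.

I need new curves in production buffer at 4 g/L. Before each run I will probe-sonicate the feed, giving 0.4 L portions one minute at about 50 kW/m³. I will size it immediately and every five minutes through the separation, confirm by microscopy, and sonicate again if it drifts.

Only then will I scale up the acceptable flow. Separation time is batch volume divided by flow, and annual loss is bead mass per batch multiplied by the escaping fraction and the number of batches. Evidence for this behaviour is limited to one bead type with purified RNA, so I will check our lysate and dilute washes separately.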